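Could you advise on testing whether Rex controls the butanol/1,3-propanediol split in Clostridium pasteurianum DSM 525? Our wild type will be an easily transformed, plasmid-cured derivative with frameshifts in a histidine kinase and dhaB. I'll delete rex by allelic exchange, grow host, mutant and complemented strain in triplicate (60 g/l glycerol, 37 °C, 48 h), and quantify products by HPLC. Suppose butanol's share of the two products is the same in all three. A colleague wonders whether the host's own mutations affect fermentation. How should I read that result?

The two host mutations deserve different weight. The histidine kinase frameshift might alter sporulation or solvent regulation, but all three strains share it, and there is no particular reason to think it would mask Rex.

The dhaB frameshift is also shared, but it removes one of the branches you want to compare. That gene encodes glycerol dehydratase, which makes 3-hydroxypropionaldehyde, the precursor of 1,3-propanediol. Unless the frameshift spares activity, for example by lying at the extreme end of the gene, none of your strains will make appreciable propanediol, and deleting rex cannot restore the enzyme. Losing this NADH sink may also impair growth on glycerol, especially in minimal medium.

Butanol's share will therefore most likely be near 100% in every strain that ferments, whatever Rex does, so identical shares say nothing about its control of the split. Check the host's absolute propanediol titre and glycerol consumption against authentic DSM 525 before building the mutant. If propanediol is absent, repair dhaB or choose a transformable isolate with it intact, then delete and complement rex there. The present host could still reveal effects on butanol and acid yields, provided it grows adequately.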